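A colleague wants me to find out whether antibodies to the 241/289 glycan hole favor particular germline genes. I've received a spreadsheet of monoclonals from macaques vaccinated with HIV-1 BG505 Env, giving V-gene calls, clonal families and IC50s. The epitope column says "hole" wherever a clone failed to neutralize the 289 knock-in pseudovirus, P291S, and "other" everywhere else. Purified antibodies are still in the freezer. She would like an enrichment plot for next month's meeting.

My plot can be no better than that epitope column, and all it really records is P291S sensitivity. C3/V4 antibodies can share that property. If such a family sits in my "hole" group, I could attach its gene preference to the wrong site. Too few have been characterized for me to guess how likely that is, so I need to retest.

I'll request parent and single 241, 289 and 465 knock-ins, plus mutants covering 357–360, 396 and glycans 339, 363 and 392, with hole and broadly neutralizing controls. Retained activity is 100 × parent IC50 / mutant IC50, and below 50% means impaired.

Then I'll relabel. Clones impaired at 241 but largely indifferent to C3/V4 changes stay as hole candidates, pending negative-stain imaging to remove fusion-peptide binders. Those impaired at 357–360 or 396 become C3-region. Among them, clones needing glycans 339/392 and tolerating 241 become C3/V4. Those hurt by T465N while tolerating 241 and 289 become provisional C3/465, since T465N may not separate the two.

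Clones affected solely by P291S remain unresolved and stay out of the enrichment test.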